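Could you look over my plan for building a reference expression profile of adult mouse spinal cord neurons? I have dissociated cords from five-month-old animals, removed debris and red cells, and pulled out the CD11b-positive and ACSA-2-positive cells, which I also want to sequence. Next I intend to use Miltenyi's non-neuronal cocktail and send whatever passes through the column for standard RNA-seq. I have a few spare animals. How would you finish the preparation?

Spend the spare animals on a purity and yield pilot. Any poorly labeled cell passes through that column, so although the cocktail can deliver at least 90% neurons from brain, endothelial or oligodendrocyte genes could end up in your reference. Experience varies among laboratories, and these amounts come from brain work, so verify them in cord.

1. Spin the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C. Resuspend in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA.
2. Incubate with 20 µL of cocktail for 5 minutes at 2–8°C.
3. Without washing, add 20 µL of anti-biotin MicroBeads for 12 minutes at 2–8°C.
4. Make up to 500 µL, load a rinsed LS column in the magnet, and keep the flow-through plus two 1 mL washes.
5. Run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), other glia (Aif1, Gfap) and pericytes (Kcnj8, Rgs5).

If endothelial signal is substantial, include 10 µL of CD31 MicroBeads at step 3. If Olig2 stands out, try anti-O4 MicroBead depletion ahead of the cocktail. Neither targets pericytes.

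Evidence for the CD31 addition is thin, so process half of one suspension with it and half without, pooling cords if needed. Ct(Cldn5) − Ct(Map2) should increase, and each extra cycle means about half as much relative endothelial signal. If contamination lingers, titrate the beads while tracking neuronal losses.

Finally, count the cells and quantify their RNA. Adult preparations range from a few tens of thousands of cells to several hundred thousand or more, and cord alone may give fewer. Below roughly 100 ng of RNA, choose one low-input method, such as 3′-end sequencing with unique molecular identifiers, for neurons and glia alike. Rare transcripts may still go undetected. If your reference must represent neuronal subtypes faithfully, consider sorting nuclei.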